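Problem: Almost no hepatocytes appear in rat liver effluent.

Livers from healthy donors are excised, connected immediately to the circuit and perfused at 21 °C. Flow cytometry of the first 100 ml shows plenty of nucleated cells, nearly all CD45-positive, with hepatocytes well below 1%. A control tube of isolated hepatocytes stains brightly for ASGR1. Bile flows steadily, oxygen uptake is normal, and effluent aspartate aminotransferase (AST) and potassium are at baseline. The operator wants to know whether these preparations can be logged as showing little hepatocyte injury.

An uninjured liver sheds mostly leukocytes and hardly any hepatocytes, whether it is sampled early or late in perfusion. A low early share becomes misleading after prolonged cold storage, when severely injured organs release their intact hepatocytes only later and can initially look better than moderately injured ones. High AST and potassium are the warning signs, and such organs need grading from perfusate accumulated throughout recirculation.

These livers went directly from donor to circuit. They have no storage injury for an early sample to conceal, and their chemistry and function agree with the count. The bright control also argues against a failed stain.

Action: Accept the reading. Among whole nucleated events, count the ASGR1-positive cells lacking CD45 and the endothelial marker SE1, divide by the total and multiply by 100. Enter that percentage, the absolute counts and the fraction sampled, and log the preparations as showing little hepatocyte injury. This finding gives no reason to extend the perfusion or repeat the collection.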